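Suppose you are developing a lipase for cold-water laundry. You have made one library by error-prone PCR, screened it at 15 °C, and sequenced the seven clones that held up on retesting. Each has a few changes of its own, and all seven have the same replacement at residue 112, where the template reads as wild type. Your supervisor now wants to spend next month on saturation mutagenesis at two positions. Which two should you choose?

Most of us would rank positions by recurrence and start with 112, but that assumes the change was rare before screening. A template variant too scarce for Sanger sequencing to see can take over during amplification or cloning, with each descendant gaining different extra mutations. So before ordering primers, sequence about four random, unscreened colonies from that library, grown with selection only for the plasmid. If they also carry the replacement, treat it as probable background. Choose your two positions from the winners' other changes, after testing those singly in a verified parent.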